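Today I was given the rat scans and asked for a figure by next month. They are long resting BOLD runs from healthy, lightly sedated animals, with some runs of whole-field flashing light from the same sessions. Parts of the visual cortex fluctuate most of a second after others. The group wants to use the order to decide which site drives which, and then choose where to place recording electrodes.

The usual route is to remove the global signal as circulating noise and call the earliest remaining site the driver. Its flaw is that a patch with slow vascular responses trails in every signal it carries, including network activity. Local response timing probably explains more here than blood transit does, and regression leaves it behind.

The flash runs are my best check, since they excite these sites almost together. I will filter the resting runs to 0.01–0.1 Hz, resample to 0.2 seconds, and locate each voxel's cross-correlation peak against mean gray matter within ±6 seconds. For the flashes, I will use mean activated cortex as the reference. I will retain peaks that beat an autocorrelation-adjusted null, center both maps, correlate their overlap, and test Fisher-transformed values across rats.

If the laggards match, I will subtract the global lag differences from my site-to-site delays before nominating any driver. Support for this view is mixed even in people, and sedated rats have their own vascular timing, so I cannot skip the comparison.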